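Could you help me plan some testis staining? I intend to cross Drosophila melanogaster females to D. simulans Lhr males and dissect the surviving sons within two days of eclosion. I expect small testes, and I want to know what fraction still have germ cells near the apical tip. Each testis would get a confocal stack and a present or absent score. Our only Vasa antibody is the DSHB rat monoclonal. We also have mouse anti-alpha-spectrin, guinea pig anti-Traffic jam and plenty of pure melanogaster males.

Start with a small parallel stain, because your result depends on whether a Vasa-negative tip really lacks germ cells. Your monoclonal recognizes melanogaster Vasa but not simulans Vasa. In ovaries of hybrids from Hmr^2 mothers and w.501 fathers, it misses the earliest germ cells, including stem cells, while staining older egg chambers. Nobody should assume the same of testes, where the question is unsettled, but going straight to the count would leave you unable to distinguish absent cells from unstained ones.

If you can borrow an anti-Vasa that recognizes both species, confirm it on gonads of each parent and use it. With the reagents you have now, proceed this way.

1. Dissect a few hybrid males and a few pure melanogaster males of the same age.
2. Fix and stain both groups in parallel, using the same mixture of the monoclonal and anti-alpha-spectrin. Include anti-Traffic jam to help you recognize somatic cells.
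3. Examine the spectrin channel first. Find cells with round spectrosomes and cysts with branched fusomes, since these identify germ cells without relying on Vasa. If your first hybrid testes contain none, dissect more, because the comparison needs such cells.
4. Look for Vasa in those very cells in both groups, with imaging conditions suited to the hybrid tips. Signal in older cells farther along the testis does not tell you whether the early ones are detectable.

If the cells you identified stain reliably for Vasa in both groups, keep the monoclonal and run the full count. If they stain in neither, correct the fixation or staining protocol and repeat the comparison. If they stain in melanogaster but not in the hybrids, change to an anti-Vasa validated against both parental species, and use that to decide which testes lack germ cells.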